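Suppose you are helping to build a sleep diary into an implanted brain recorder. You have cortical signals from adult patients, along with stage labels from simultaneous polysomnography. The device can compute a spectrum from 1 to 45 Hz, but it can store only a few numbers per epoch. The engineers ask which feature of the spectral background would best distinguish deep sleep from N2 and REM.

Many of you will suggest fitting the best available model and saving its exponent. After all, broadband slopes are steepest in N3, and slopes at 30–45 Hz are often steepest in REM. Yet once you model the bend in an intracranial spectrum, both rankings disappear. The exponent may tell you that the patient is awake, but it is almost identical across these three sleep stages.

Picture a plateau ending in a hillside. Slide the edge to the left, and a ruler laid across the whole landscape tilts further, although the hillside is no steeper. Deep sleep slides that edge.

So save the position of the edge. Fit log10 P(f) = b − log10(k + f^χ), allowing for oscillatory peaks, and calculate the knee frequency as k^(1/χ). Make it your main feature, and flag estimates outside the fitted range. Expect it to be much lower in N3, with less dependable separation between N2 and REM.

Support for this pattern is still limited, so test it on patients you held out, and do not assume it applies to a scalp headband.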